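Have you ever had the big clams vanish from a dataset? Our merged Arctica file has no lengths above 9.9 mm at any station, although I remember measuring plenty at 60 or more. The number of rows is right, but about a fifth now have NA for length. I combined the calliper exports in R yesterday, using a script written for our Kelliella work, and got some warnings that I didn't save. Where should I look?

Look first at how the script parses length. A ceiling of 9.9 suggests that it expects one digit before the decimal point, which would suit Kelliella, and turns anything longer into NA. Rerun it in a fresh session, writing to a new file, with options(warn = 1) to see each warning as it occurs.

1. Check for a pattern or substring that allows only one leading digit. Leftover text passed to as.numeric() gives the warning "NAs introduced by coercion". Import the column as character and use readr::parse_number(), with the correct decimal mark.

2. Search for a plausibility rule that sets lengths of 10 or more to NA, and raise the limit to about 150 mm. This would normally be silent, so the warnings could be unrelated.

3. If the NAs fill whole files, the large clams may have been measured on another calliper, with different headers or decimal commas. Standardise those before merging.

To tell these apart, count NAs by source file, then follow one known 60 mm clam through the script line by line. Your measurements should still be safe in the exports. After the fix, compare some small values with the originals too, because a bad pattern can silently turn 62.4 into 2.4.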